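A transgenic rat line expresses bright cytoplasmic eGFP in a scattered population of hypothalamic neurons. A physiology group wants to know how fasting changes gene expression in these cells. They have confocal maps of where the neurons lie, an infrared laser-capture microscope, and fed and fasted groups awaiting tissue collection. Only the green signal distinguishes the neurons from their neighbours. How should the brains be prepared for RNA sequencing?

Work backwards from the reads. Each comes from a cell that someone recognized in a dry section, so both fluorescence and RNA must survive preparation. Direct freezing protects RNA but usually leaves soluble eGFP faint. Aldehydes retain eGFP by crosslinking, which also reduces the amount and quality of recoverable RNA. What is needed is preservation without crosslinks, and sucrose supplies it, possibly by limiting freezing damage and leakage, although that explanation is unproven.

The procedure follows from this. Perfuse with phosphate-buffered saline (PBS) and then 20% sucrose in PBS, scaling up from the 20 ml of each used for a mouse. Soak the unfixed brain overnight in cold 30% sucrose in PBS, then freeze it in −40 °C isopentane. Take 8-µm sections through 70%, 95%, 100% and 100% ethanol for one minute each and two five-minute xylene baths. Vacuum-dry for at least an hour, and capture within three hours.

Mouse brain treated this way can retain identifiable cells with RNA integrity numbers above 8. Rats need their own pilot, so inspect a dried slide and assay its leftover RNA first.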